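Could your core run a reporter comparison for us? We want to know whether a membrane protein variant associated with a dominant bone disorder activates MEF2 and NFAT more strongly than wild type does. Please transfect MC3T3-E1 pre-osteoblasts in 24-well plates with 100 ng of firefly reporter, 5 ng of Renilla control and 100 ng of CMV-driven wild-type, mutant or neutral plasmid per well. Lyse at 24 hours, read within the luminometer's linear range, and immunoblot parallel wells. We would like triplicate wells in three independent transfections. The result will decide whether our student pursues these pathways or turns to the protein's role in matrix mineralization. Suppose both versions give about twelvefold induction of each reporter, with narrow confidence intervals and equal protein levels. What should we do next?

Twelvefold induction with narrow intervals would show that both proteins can activate these reporters and that the transfections are reproducible. Equal immunoblot signals would make it unlikely that a more active mutant was being concealed by lower abundance. Readings within the linear range exclude detector saturation, and Renilla normalization should absorb ordinary differences in delivery between wells.

A linear instrument does not guarantee a linear response in the cells, however. Both proteins are driven by a strong CMV promoter at a single dose, probably well above their natural level. Signaling to MEF2 and NFAT has finite capacity. Once the available NFAT is largely nuclear, for example, more upstream activity produces little more luciferase. Wild type already gives a large response, and nothing in the design shows that either reporter could rise further. Agreement between the two offers limited reassurance, because both respond to calcium signaling and could be limited at the same step.

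What would a real gain of function look like under those conditions? A mutant five times as potent as wild type could give the same twelvefold induction, with equal protein and excellent precision. Yet at the level supplied by one allele in a patient, it might signal strongly while wild type barely signals at all. The student would then abandon the right pathways on a convincing-looking negative result. The proteins may truly be equivalent, but these data cannot say which explanation is more likely, and resolving that costs little beside a change of project.

The next step should be a titration of both plasmids, at roughly 1, 3, 10, 30 and 100 ng, with total DNA held constant using neutral plasmid and the parallel immunoblots retained. The informative doses are those at which wild type gives clearly less than its maximum. If the mutant gives more signal there at comparable protein levels, the student should pursue these pathways. If the curves coincide along their rising portions, turning to mineralization is reasonable. Until then, the student should not switch.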